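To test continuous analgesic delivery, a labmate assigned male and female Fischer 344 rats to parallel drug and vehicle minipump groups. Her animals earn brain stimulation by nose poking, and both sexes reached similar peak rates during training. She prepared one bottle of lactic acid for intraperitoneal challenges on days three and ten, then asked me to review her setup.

Most people would start with one concentration for everyone. Yet females of this strain need roughly 1.8% to lose as much peak responding as males lose at 5.4%, both at 1 ml/kg. Avoid 5.4% in females, since it can nearly extinguish responding, with deficits outlasting two weeks and contaminating day ten.

Before implanting pumps, pilot rising concentrations by sex and match partial reductions in peak rate. Confirm full recovery before repeating a challenge. Support for these figures is slim and results differ across labs, so check them with nose poking.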